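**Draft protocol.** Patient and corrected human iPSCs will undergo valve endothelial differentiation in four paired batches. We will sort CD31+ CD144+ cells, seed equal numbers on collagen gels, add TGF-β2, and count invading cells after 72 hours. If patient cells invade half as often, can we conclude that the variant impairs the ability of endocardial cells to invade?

**Comments.** One marker rule decides which cells count as endocardial. Markers are often shared with populations nobody checked, whose behaviour is then assigned to the intended cells. A mouse line used to delete genes in brown fat, Ucp1-CreERT2, also acts in a few cells of the brain's choroid plexus, easily missed when only the likely organs are tested.

Your overlooked population is vascular endothelium, which carries both markers and arises even under valve protocols. If it invades less readily, and the patient line makes more of it, perfectly normal endocardial cells would look defective. The conclusion requires comparing like subtypes:

1. Stain for viability, CD144, LEPR and CLDN5. Do not substitute NPR3, which marks chamber endocardium but would lose valve endothelium.
2. Use antibodies to extracellular epitopes, and verify CLDN5 staining on unfixed vascular cells.
3. Gate live CD144+ singlets, setting LEPR and CLDN5 boundaries with fluorescence-minus-one controls.
4. Separate LEPR+ CLDN5− endocardial cells from CLDN5+ vascular cells, recording their proportions in every batch.
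5. Pilot this in both lines, checking that ADGRG6 is enriched and PDGFB depleted in the endocardial fractions, then compare invasion between those fractions.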